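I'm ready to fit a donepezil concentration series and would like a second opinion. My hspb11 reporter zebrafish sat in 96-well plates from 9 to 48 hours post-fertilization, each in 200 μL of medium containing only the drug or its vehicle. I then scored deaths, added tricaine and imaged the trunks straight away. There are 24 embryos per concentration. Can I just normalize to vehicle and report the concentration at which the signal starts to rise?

**Best answer:** Yes, you can. The thing that would spoil this assay is anesthetic in the wells during exposure. Acetylcholinesterase inhibitors such as donepezil are expected to raise hspb11 reporter output by overexciting muscle, and tricaine prevents that, making an active compound look inert. Your wells held only drug or vehicle until the endpoint, with plenty of room to twitch. A few minutes of anesthesia for photography will not remove the protein already made, so there is nothing to redo.

Divide the mean trunk fluorescence at each concentration by the vehicle mean. Pick a cutoff that lies beyond your vehicle variability, for example 1.5-fold, and estimate where the rising part of the fitted curve crosses it. Use a model that can turn downward if the signal drops at the highest doses, since these curves can be bell-shaped. Then compare the crossing point with the lethal concentrations from your death counts.

Describe the result as reporter induction. If you also want to say something about structural muscle damage, assess that separately by birefringence.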